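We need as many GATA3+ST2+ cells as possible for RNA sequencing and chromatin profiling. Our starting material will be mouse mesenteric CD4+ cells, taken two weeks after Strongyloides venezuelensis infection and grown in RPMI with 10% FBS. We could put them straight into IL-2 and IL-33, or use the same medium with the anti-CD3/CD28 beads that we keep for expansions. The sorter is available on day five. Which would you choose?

The options differ in whether cells that have met their antigen get a second round of activation. That is a familiar way to obtain more cells, but yours must also mature further. Whenever a culture has to change identity as well as multiply, a stimulus chosen for growth may work against the change, and total expansion becomes a poor guide to yield.

For you, the change is gaining ST2 in response to IL-33. Cells primed by Heligmosomoides polygyrus do this well with just IL-2 and IL-33, whereas adding anti-CD3/CD28 leaves a smaller fraction positive and fewer positive cells overall. Growth does not make up the difference. Since the mechanism is unknown and the evidence comes from one infection model, I can't promise the same with your worm and beads. I do suspect that they would leave you less to sort.

I would take the first option, and confirm it on one divided preparation. Seed 1.2 mL per uncoated well of a 12-well plate, at 0.5 million cells/mL, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Don't preselect for ST2 or add IL-4 or anti-IFN-γ. Should numbers fall short, try IL-25 plus TSLP at 25 ng/mL each, always as a pair. Compare wells with and without beads by GATA3+ST2+FOXP3− cells recovered per cell seeded.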